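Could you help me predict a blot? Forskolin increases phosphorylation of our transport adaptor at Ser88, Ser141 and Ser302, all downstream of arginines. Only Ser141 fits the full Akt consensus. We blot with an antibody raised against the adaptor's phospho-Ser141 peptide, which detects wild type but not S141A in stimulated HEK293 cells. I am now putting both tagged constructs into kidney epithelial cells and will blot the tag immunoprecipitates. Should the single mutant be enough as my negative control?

Yes, expect S141A to remove the band. Combined mutations become necessary when a general motif antibody, such as anti-phospho-Akt-substrate, recognizes several phosphorylated basic sites, including partial matches. Your antibody is specific to Ser141 and has already been validated against the stimulated mutant, so the other two sites should not contribute.

Run wild type and S141A with and without forskolin, and divide each phospho-signal by the total adaptor recovered. Confirm that the mutant is present in the precipitate, then read the wild-type increase as Ser141 phosphorylation.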